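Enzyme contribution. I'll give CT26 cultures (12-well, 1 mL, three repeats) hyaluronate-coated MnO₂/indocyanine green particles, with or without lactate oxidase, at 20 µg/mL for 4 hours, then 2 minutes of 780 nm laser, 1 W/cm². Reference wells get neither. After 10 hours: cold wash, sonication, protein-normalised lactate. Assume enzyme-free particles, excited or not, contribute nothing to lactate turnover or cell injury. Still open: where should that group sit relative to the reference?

With the particles' biological effects set aside, a gap could still come from the measurement. Hyaluronate promotes binding and uptake, so some particles will survive the wash. Any intact MnO₂ released by sonication could consume the peroxide or NADH through which lactate kits report, or oxidise the probe directly. Your dose contains at most about 230 nmol of MnO₂, and retaining a few percent would leave roughly as many nanomoles as there are of cellular lactate. That would matter if it remained oxide, but ten hours with acidic endosomes and cellular reductants should convert most of it to far less reactive Mn²⁺. Residual indocyanine green absorbs mainly well beyond the usual lactate and protein assay wavelengths. A lactate spike into treated and reference lysates would confirm recovery.

The laser is the other difference from the reference. It delivers 120 J/cm², but medium and plastic absorb little at 780 nm, so their direct warming should be roughly a degree or less, which is unlikely to register ten hours later. The cold wash can also leach lactate, but with uninjured cells and equal timing, both groups should lose a similar fraction.

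I would expect the enzyme-free group to sit level with the reference, at about 100% of its lactate per milligram of protein. A clear fall below that in the lactate oxidase group can then reasonably be attributed to including the enzyme.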